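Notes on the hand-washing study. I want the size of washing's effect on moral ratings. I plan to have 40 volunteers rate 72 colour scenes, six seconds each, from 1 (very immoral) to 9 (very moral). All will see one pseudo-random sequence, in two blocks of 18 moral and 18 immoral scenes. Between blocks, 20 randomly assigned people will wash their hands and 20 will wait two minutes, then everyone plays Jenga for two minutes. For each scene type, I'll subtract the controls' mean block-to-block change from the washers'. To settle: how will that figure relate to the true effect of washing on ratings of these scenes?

The figure will be an unbiased estimate of the effect of washing, compared with waiting, on ratings of the scenes shown afterwards. It will differ from the true effect by sampling error, with no systematic push in either direction.

With one fixed sequence, could a shift towards more extreme ratings just reflect which pictures fall in block two? It could within either group, but both groups see the same pictures in the same positions. Suppose the later immoral scenes are 0.4 points worse in themselves, and washing lowers ratings by another 0.3. Controls change by −0.4, washers by −0.7, and the subtraction returns −0.3. Fatigue, practice and the Jenga game drop out in the same way. For the sequence to bias the result, the groups would have to respond differently to those pictures for some reason other than washing, and random assignment leaves only chance differences of that kind.

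Precision depends on the 20 people per group. Averaging 18 scenes of each type per block steadies each person's score, and taking the change removes stable differences in how people use the scale. If individual changes have a standard deviation of roughly 0.5 points, the 95% interval will be about ±0.3 points.

I'll keep the single sequence, calculate one change score per person for each scene type, and report the two between-group differences with their confidence intervals.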